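Dear student,

Anyone counting DNA breaks might assume that ordinary nucleotides merely space out the fluorescent ones that an enzyme adds to broken ends. But they probably go on much faster, leaving some breaks invisible. An ingredient intended as filler can take the very places that the useful ingredient needs.

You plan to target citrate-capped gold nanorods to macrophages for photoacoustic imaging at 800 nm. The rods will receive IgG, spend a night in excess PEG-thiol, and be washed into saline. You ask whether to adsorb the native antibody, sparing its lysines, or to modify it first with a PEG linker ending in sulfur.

Your recipe also has a filler that wants the same places as the useful ingredient. Read rod surface for DNA ends, thiol for ordinary nucleotides, and antibody for dye. You could end up imaging untargeted rods and concluding that targeting doesn't help.

On citrate gold spheres, even antibody adsorbed beforehand can be undetectable after such a backfill, probably through displacement, while about half of linked antibody stays. Results vary between laboratories, and I can only suspect the same of rods. The microscopist can cut back the filler, but yours keeps the rods dispersed, so I would choose the linker. Use 2.5 moles of orthopyridyl disulfide-PEG-succinimidyl valerate per mole of IgG, overnight at 4 °C and pH 8.6. Make a small adsorbed batch too, and compare stripped protein on a gel before imaging.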